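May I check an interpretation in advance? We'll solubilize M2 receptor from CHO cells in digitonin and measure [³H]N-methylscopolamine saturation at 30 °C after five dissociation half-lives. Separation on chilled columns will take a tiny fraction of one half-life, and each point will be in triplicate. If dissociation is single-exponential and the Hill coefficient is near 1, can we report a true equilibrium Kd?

Many would ask about losing bound ligand on the column, but your separation is too quick for that to matter.

The gap is that you are using the shapes of curves as evidence that nothing changes with time. A population of sites can look uniform in each measurement while its affinity creeps along over hours.

The same receptor extracted from Sf9 cells can show single-exponential dissociation and an equilibrium Hill coefficient near 1, yet its binding overshoots at about 20 minutes and calls for a 15-hour incubation. A gradual loss of affinity is the probable cause. Your CHO extract may differ, but if it behaves similarly, you could publish an overestimate of affinity with an excellent fit.

Call the Kd apparent until you have shown that it survives a longer wait. Track binding below, around and above it, often during the first hour and then at 3, 6, 9, 15 and 21 hours. If your original time already lies on the lasting plateau, the value stands. Loss that never levels off suggests inactivation. If binding drops and then stabilizes, remeasure the saturation curve within that stable period and report that Kd.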